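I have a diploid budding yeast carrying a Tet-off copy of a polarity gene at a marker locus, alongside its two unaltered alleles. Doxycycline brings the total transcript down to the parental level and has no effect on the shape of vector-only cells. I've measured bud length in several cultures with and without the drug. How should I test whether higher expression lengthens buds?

Compare the two conditions directly. Average bud length within each culture, calculate the untreated-to-treated ratio, and report its confidence interval with cultures as the replicates.

You would need more if the Tet-off copy were the cell's only source of the protein. Such strains can be partial mutants before any repression, which hides part of the gene's contribution unless you measure wild type and a native-promoter rescue. Both of your endogenous alleles are intact, however, so normal function is supplied throughout. The drug simply removes the surplus, and the surplus is what you are asking about.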